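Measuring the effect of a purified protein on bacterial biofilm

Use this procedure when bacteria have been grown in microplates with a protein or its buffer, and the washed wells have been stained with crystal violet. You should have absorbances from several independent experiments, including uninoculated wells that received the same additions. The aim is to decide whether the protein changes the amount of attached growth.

The additive here is a protein, which may itself coat plastic and hold dye. Its contribution can be smaller when bacteria are present, so deducting protein-only readings from treated cultures can make an inactive protein look inhibitory, especially on thin biofilms.

1. Display all four conditions uncorrected. Protein-only wells that clearly exceed treated cultures cannot be their background, although lower readings prove nothing. The frequency of this problem is unknown, so always look.

2. Verify that buffer cultures stain well above uninoculated buffer wells, because detecting a loss requires some biofilm to lose.

3. Take uninoculated buffer wells as the single blank, and test D, treated minus buffer culture, across experiments. This avoids removing background that may be absent.

4. Present I, uninoculated protein minus uninoculated buffer, as a separate control. If cultures retain between none and all of it, the effect falls between D − I and D, sampling error aside.

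5. Describe a near-zero D as no detectable staining change. Check increases smaller than I by imaging or counting attached cells, since protein alone could account for them.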